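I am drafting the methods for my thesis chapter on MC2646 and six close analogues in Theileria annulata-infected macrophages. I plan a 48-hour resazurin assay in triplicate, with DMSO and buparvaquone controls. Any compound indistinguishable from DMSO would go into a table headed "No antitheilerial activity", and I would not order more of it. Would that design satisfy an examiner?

That heading needs evidence about the parasite itself, especially for this family. At 1 µM, MC2646 depletes parasites roughly as well as buparvaquone while the macrophages continue to proliferate normally, and closely related compounds behave similarly over two days. Resazurin could send your best molecules into that table.

Put all seven through microscopy. Expose cells to 10 µM for 48 hours, with DMSO and 50 ng/mL buparvaquone in parallel, and stain with DAPI and anti-H3K18me1. Acquire 30 fields per condition and record both macrophage numbers and parasite nuclei per macrophage. Score at least 50 cells per condition, and do the experiment three times.

Retain any analogue that gives fewer parasite nuclei by both stains with host numbers equal to DMSO. Should host numbers drop too, add a toxicity assay on uninfected cells. A run in which even buparvaquone leaves the load unchanged must be done again. Reserve your table for compounds whose parasite counts match DMSO while buparvaquone works, and head it "No reduction in parasite load at 10 µM after 48 hours".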